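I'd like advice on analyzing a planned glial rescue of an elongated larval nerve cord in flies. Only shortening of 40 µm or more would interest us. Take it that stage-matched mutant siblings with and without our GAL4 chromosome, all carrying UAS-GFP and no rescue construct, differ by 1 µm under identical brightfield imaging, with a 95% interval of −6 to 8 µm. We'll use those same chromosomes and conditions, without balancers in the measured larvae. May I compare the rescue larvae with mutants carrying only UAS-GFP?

Yes, use those mutants as your baseline. A driverless control misleads when the driver chromosome shifts the mutant phenotype enough to conceal or distort rescue. The sibling comparison you describe confines any such shift to about 8 µm, well below the 40 µm you care about, and it applies to the chromosomes and conditions you will use.

Collect the rescue larvae and the reporter-only mutants at the same stage and image them as planned. Report the control mean minus the rescue mean with its confidence interval, and judge that shortening against your 40 µm threshold.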